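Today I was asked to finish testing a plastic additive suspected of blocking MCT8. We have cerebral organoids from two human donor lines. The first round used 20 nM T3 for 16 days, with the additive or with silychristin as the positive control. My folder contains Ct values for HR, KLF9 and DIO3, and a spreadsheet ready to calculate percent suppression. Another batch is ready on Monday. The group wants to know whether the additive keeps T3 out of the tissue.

Sixteen days of co-exposure is what catches my eye. Over that span, silychristin can raise all three transcripts above T3 alone, as can the deiodinase inhibitor iopanoic acid. Scoring suppression could fail even my positive control. Cutting exposure to two or three days would probably just give flat or erratic expression. I need to follow the hormone itself.

1. I'll set up vehicle, 20 nM T3, organoid-free T3 wells, and T3 with each of the additive, 100 µM silychristin and 30 µM iopanoic acid. Compounds go in 24 hours before T3 and stay throughout.

2. On day 16, I'll collect medium exactly 48 hours after its last complete change. LC-MS/MS needs six to ten organoids in 4 mL. For single organoids in 96-well plates, I can measure T3 by ELISA.

3. My deciding number is depletion = 1 − (T3 with organoids / T3 without organoids). I expect roughly four fifths to disappear with T3 alone, and about half that amount or less with the references.

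4. I'll set each line's cutoff from pilot batches and accept only runs where the positive control clearly lowers depletion. Lost tissue also lowers it, so I'll check size and apoptosis.

5. I'll quantify both 3,3′-T2 and its product 3′-T1, since the intermediate alone can mislead. Reduced depletion with unchanged T2 / (T2 + T1) suggests a transport block. A share around nine tenths or higher suggests deiodinase inhibition.

6. I'll compare summed metabolites with T3 lost, in moles. Short exposures may recover only half to three quarters.

7. I'll keep qPCR as support and count SOX2-positive nuclei, expecting the references to soften the T3-driven fall in their fraction. Bulk SOX2 RNA can miss this.

These expectations come from one laboratory, high doses and one compound per mechanism, so off-target effects remain possible. I'd recheck the directions before trying lower doses, T4, genetic MCT8 loss or a barrier model.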